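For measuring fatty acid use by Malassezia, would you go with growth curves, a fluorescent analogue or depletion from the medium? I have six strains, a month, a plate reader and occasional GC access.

I'd use growth curves, then spend the GC time confirming the most interesting differences. Growth shows whether a fatty acid sustains each strain, and six strains are manageable in a month.

Wash and lipid-starve the cells for about two days, then follow sealed plates at 32°C for four to seven days. Use week one to try 0.1 to 1 mM fatty acid in defined medium with 1% Tergitol NP-40, checking with palmitate that this carrier suits each strain. Avoid Brij 58, in which starved M. furfur and M. pachydermatis fail to grow even on usable fatty acids. Then run three independent cultures with carrier-only, cell-free and Dixon controls.

Freeze starting and final samples for one GC batch, including cell-free incubations, because precipitation and sticking to plastic mimic consumption. Depletion becomes the better main assay for strains that clump badly or won't grow in defined medium. Choose a fluorescent analogue only for short-term uptake questions, since the dye alters how it is handled.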